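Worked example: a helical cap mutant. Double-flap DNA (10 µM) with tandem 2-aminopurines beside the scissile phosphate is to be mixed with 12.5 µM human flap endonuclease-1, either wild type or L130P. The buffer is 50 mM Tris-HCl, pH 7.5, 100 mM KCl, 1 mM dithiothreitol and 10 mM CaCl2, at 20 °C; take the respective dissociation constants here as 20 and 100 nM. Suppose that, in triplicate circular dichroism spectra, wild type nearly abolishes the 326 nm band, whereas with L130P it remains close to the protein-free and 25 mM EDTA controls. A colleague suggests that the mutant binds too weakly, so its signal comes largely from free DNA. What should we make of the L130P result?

I first want to know how much DNA would be free, since the spectrum is a population-weighted average and unbound substrate would keep its 326 nm band. The concentrations are far above both dissociation constants, so I need the quadratic binding equation. With x as free DNA in µM, the mutant gives x(2.5 + x)/(10 − x) = 0.1, so x is about 0.34. That makes the DNA about 97% bound with L130P, against about 99% with wild type. A gap of under three percentage points cannot separate a nearly abolished band from a nearly intact one.

How wrong would the inputs have to be to rescue my colleague's idea? Leaving even half the DNA free would take a dissociation constant of 7.5 µM, 75 times the value given for these conditions. Alternatively, a proline substitution might leave some protein misfolded, but about 60% would have to be unable to bind. Even then, I would see half the wild-type change if the remaining complexes behaved normally. An almost unchanged band would require a largely dead preparation, which nothing here suggests.

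I also need to keep in mind what the band reports. It arises from exciton coupling between the stacked 2-aminopurines, so it follows their relative geometry and does not directly measure base pairing. Calcium supports the local rearrangement without supporting appreciable cleavage, and the EDTA control shows the signal when that metal-dependent change is absent.

I conclude that L130P binds nearly all the DNA but largely fails to produce the calcium-dependent distortion beside the scissile phosphate. Its spectrum comes overwhelmingly from bound DNA in which the 2-aminopurines remain stacked much as in the free substrate. Weak binding does not explain the result, which supports a role for an intact helical cap in positioning the substrate for cleavage after binding.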